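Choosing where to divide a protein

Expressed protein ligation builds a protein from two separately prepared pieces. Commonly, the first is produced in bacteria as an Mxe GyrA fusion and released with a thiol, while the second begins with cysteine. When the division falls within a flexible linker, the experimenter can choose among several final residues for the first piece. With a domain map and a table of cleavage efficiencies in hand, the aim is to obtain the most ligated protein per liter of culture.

Efficient release is only one of four requirements:

Yield = fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

A junction that reacts readily with thiol may also react with water during growth, giving a dead-end carboxylic acid. At 25–37 °C, the highly ranked Lys, Arg and Gln can forfeit close to half the material this way. **Glycine is therefore a good first choice, despite its low ranking.** Its losses are typically a tenth or less, and its thioester ligates well.

Begin with a native glycine, or introduce one where the linker allows, and prepare a reserve junction. Express without label for about six hours at 25 °C. On a thiol-free gel, divide the free intein and fusion intensities by their respective masses to obtain I and F. The fraction lost is I/(I + F). A high value calls for another junction or expression at 18 °C. Cold cultures make less protein, so compare intact fusion per liter.

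Next, load chitin resin in thiol-free buffer. Incubate for at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. Examine the beads for remaining fusion, and verify the thioester by its extra 124 Da.

Inspect the cysteine partner as well. Cellular cleavage of Ssp DnaB fusions ranges from negligible to total, which makes unmasking the cysteine with a protease attractive.

Rehearse the ligation before purchasing isotope, approaching 1 mM if solubility allows. In homodimers, efficiency is roughly squared, so joining half the chains completes a quarter of the dimers. Leftover fragments can be ligated again. If soluble fragments still join poorly, split-intein trans-splicing in vitro works at lower concentrations but alters several linker residues. Finally, test the product's function.

The evidence for glycine is limited and varies among laboratories. Verify it in the pilot, and do not extend it to other inteins or structured junctions.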